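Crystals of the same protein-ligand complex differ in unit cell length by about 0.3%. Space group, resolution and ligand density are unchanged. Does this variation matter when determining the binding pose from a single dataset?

No, a 0.3% difference is ordinary variation between crystals, usually from small differences in cooling or hydration, and it won't affect your binding pose.

Pick the dataset with the best overall statistics and clearest ligand density, and refine against it using its own cell. If your starting model comes from another of these crystals, begin with rigid body refinement and keep the same free R flags so that R-free stays unbiased. Then support the pose as usual with an omit or polder map, sensible contacts and ligand B factors comparable to those of nearby residues.

Cell differences matter mainly when merging crystals or calculating difference maps between datasets, and even then 0.3% is usually tolerable.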